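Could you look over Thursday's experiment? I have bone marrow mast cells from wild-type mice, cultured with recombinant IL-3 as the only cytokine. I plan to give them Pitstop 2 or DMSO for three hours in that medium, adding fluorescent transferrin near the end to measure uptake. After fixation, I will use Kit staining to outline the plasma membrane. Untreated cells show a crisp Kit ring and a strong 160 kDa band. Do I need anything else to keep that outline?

Kit is drawn rapidly into cells when it is active, whereas resting Kit stays mainly on the surface. That is why constitutively active mutants cause trouble under clathrin blockade. They appear to be rerouted through rafts and degraded within about three hours. For those, one would combine 50 µM Pitstop 2 with 1 µg/mL filipin and verify that mature Kit survives, especially as reports on that remedy are mixed.

Your cells have wild-type Kit, and your medium has no added stem cell factor. There is no activation-driven uptake to reroute, so go ahead with Pitstop 2 alone. Filipin would disturb cholesterol for no benefit.

1. Treat matched cultures with inhibitor or an equal amount of DMSO.
2. Give both the same transferrin pulse, then chill them and remove surface-bound transferrin.
3. Fix in 4% paraformaldehyde for 20 minutes, stain Kit, and check the rings as you draw your outlines.
4. Measure fluorescence within each outline. Check transferrin receptor levels too, since these can fall during prolonged treatment and contribute to lower uptake.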